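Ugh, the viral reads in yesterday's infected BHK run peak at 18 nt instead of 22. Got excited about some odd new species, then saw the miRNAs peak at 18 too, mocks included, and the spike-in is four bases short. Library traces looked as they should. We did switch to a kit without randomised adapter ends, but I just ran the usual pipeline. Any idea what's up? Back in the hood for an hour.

Your pipeline is almost certainly still clipping the old kit's randomised bases, so it's now removing four real bases from every insert. The short spike-in gives it away, and the normal traces fit. Your libraries should be fine, with no need to resequence.

When you're out of the hood:

1. Compare a processed spike-in read with its known sequence to see which ends lost bases. The raw FASTQ should contain the whole thing, followed directly by adapter.
2. Find the fixed clipping step, such as cutadapt -u, Trim Galore's clip options or a UMI extraction. Expect two bases from each end or four from one.
3. Remove that step, confirm the adapter setting matches the new kit, and turn off any deduplication that used those bases as UMIs, since it would collapse real reads.
4. Rerun from the raw FASTQs, because your length filter will have discarded some shortened reads. The spike-in should return to full length, with miRNAs and viral reads peaking around 22 nt.

If the bases are already missing from the FASTQs, ask the facility to regenerate them without the old trimming or UMI settings. Be careful comparing abundances with earlier runs, as the two kits will have different ligation biases.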